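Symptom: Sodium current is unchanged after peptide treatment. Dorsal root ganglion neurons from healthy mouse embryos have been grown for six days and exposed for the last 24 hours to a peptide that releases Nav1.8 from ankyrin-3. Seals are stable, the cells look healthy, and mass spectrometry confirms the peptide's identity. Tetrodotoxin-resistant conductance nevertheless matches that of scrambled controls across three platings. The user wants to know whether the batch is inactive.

Most people patch more cells or reorder the peptide. Neither is likely to help, because resting neurons show little response to ankyrin displacement. Ankyrin probably retains channels added during sensitization. Keep the pretreatment, then give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C and record immediately. Compare stimulated peptide with stimulated scramble, expecting conductance to be roughly a third lower. That estimate has limited support, so calibrate it locally. Never reject the batch without confirming that stimulation raises conductance in scrambled controls above their resting level.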